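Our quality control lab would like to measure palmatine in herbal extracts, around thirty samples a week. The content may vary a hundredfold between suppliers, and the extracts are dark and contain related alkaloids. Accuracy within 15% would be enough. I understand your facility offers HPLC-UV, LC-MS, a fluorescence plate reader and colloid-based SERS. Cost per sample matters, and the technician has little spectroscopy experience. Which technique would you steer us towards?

I'd use HPLC-UV. It separates palmatine from the related alkaloids and coloured material, covers a hundredfold range, and should comfortably meet 15% at modest cost. It is also easy to run from a written procedure.

Start with a 150 × 4.6 mm, 5 µm C18 column at 30 °C and 1 mL/min, injecting 10 µL and detecting at 345 nm. Try 25 to 30% acetonitrile in 25 mM phosphate buffer at pH 3. Sonicate about 100 mg of extract in 25 mL of 50% methanol containing 0.1% acid, filter, and dilute as needed. Calibrate from 0.5 to 100 µg/mL, correcting for the standard's salt form and water content.

The main hurdle is separating palmatine from berberine, so inject a mixture first, ideally including jatrorrhizine and coptisine. Aim for a resolution of at least 1.5, lowering the acetonitrile or trying a phenyl-hexyl column if necessary. Check spike recovery for each supplier's extract, and include a blank and check standard in every batch. One overnight run will cover your week's samples.

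LC-MS is worth the extra cost if the weakest extracts are too dilute for UV or a peak overlap persists. I'd skip the plate reader and SERS, because dark extracts distort fluorescence and related alkaloids interfere with both. Cationic alkaloids can also change how silver colloid aggregates, so a richer extract might give a weaker SERS signal, and you would need extra dilutions to check.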